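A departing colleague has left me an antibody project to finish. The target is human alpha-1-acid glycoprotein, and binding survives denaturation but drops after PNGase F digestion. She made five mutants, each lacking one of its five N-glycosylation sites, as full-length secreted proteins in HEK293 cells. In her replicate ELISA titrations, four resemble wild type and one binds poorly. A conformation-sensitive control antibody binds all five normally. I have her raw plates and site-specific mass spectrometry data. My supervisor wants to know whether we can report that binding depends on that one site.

The straightforward reading is that the weak mutant identifies a site the antibody needs. Is there any reason to hold back?

There would be if these mutations had been made in a piece cut from a multidomain protein. An isolated domain can offer glycans that the antibody does not need on the whole molecule. A negative subunit can also contain a domain that binds well alone, so a search through fragments can skip the right region. Such work calls for testing every domain and returning to the intact antigen.

Her mutants, however, are already full length, and they cover all five sites. No region was excluded on the strength of a fragment, and no result has to be carried over from one. I can analyze the plates in the ordinary way.

1. I will subtract the blanks and check that wild type and mutants were run over the same antibody concentrations.
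2. I will calculate the area under each curve of signal against log concentration, then divide each mutant's area by the wild-type area from the same plate.
3. I will plot those ratios for all replicates, so that readers can compare the decrease with the assay's scatter.
4. I will show the control antibody alongside. Its normal binding argues against poor coating or gross misfolding of the weak mutant.
5. I will look up the site in the mass spectrometry data to confirm that it is occupied and describe the glycans it carries.

If the calculations agree with the appearance of the curves, I will report that binding to the recombinant protein depends on this glycosylation site. Together with the digestion result, that makes its glycan a probable contact, although mutagenesis does not show contact directly. I do not need any new constructs, so I can start on the figure today.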